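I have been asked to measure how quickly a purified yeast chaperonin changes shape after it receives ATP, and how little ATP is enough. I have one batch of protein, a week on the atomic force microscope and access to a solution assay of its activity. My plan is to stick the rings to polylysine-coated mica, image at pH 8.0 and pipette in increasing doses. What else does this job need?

The detail that matters is the polylysine, because both numbers I owe are a rate and a dose. On poly-D-lysine, the ATP-gated channel rat P2X4 can need minutes and high ATP doses for changes that otherwise take seconds. The coating may restrain subunits or attract ATP, or pH and delivery may explain much of the gap. For my chaperonin this is only a risk, but sharp images on one surface would never reveal it.

So I need to compare surfaces before timing anything.

First, I will measure this batch's activity in solution, to have a reference that involves no mica.

Second, I will split the batch between coated and uncoated mica. For the uncoated side, I will borrow the channel's preparation, which is 30 minutes at room temperature in 1 M KCl and 10 mM Tris-HCl, pH 8.0. It may not suit my protein.

Third, and most important, I will make buffer, dose, delivery and scanning identical. Otherwise I cannot attribute a difference to the surface. The channel is imaged in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. I can start there, adding the magnesium my ATPase needs to both samples.

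Fourth, I will try 200 µM caged ATP on each surface, record a baseline and uncage with UV while scanning. Each gets no-ligand controls, including UV alone.

Fifth, if movement blurs the images, I can scan at two frames per second and average ten similarly oriented particles per time point. I will also inspect single particles and unsymmetrized averages, since imposed symmetry and selective picking can exaggerate a change.

Finally, I will judge both surfaces against the solution assay. If only the coated sample lags, I will reduce or replace the coating. If both lag, I will check pH, delivery and protein activity, then try a bilayer if it can hold this protein. I will keep polylysine only if kinetics and dose response are normal on it.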